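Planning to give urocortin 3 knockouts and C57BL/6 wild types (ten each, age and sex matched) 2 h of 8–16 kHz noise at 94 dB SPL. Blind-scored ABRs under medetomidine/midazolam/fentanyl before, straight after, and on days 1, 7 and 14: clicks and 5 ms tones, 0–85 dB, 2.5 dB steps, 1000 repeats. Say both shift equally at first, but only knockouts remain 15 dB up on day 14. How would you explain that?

Equal early shifts followed by different outcomes point towards recovery, but it's worth asking whether the testing could keep the knockouts' thresholds up. A thousand 5 ms tones amount to 5 seconds of sound per level. Adding all the lower steps gives the energy of about 11 seconds at 85 dB per frequency, or roughly a minute per session if you test five or six frequencies. Clicks add little. Your exposure is two hours at eight times that intensity, so each session delivers roughly a thousandth of its energy. The knockouts would have to be extraordinarily fragile for that to sustain a 15 dB loss, which fits poorly with their normal initial shift.

Anaesthesia is also an unlikely explanation. Both groups receive the same reversible regimen, any stable genotype difference in its effect is already in each animal's baseline, and a week separates the last two sessions. With body temperature maintained, I wouldn't expect anything approaching 15 dB.

Genetic background could matter if the knockouts carry substantial non-C57BL/6 ancestry, since strains differ in noise susceptibility. For a well-backcrossed line with comparable baselines, that is a minor concern, and ordinary age-related loss shouldn't separate young, matched groups this much in a fortnight.

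I would read your result as showing that urocortin 3 supports recovery from acoustic injury. The noise causes a similar acute loss in both groups, but a shift that is temporary in wild types becomes prolonged, and possibly permanent, without the peptide. A plausible mechanism is loss of signalling through its receptor, CRF receptor 2, in the cochlea or auditory brainstem, including the efferent pathways that regulate the cochlea. Thresholds alone won't locate the defect or prove that the initial cellular damage was identical. Otoacoustic emissions, wave I amplitudes and hair cell and synapse counts would help locate it, and a day 28 ABR would help distinguish slow recovery from lasting loss.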